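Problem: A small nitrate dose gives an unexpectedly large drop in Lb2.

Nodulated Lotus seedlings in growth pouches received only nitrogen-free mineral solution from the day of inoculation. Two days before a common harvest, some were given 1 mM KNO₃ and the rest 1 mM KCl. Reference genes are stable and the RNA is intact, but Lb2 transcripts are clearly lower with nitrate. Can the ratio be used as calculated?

The comparison seedlings have had no nitrate since inoculation, so they provide a sound baseline. Ratios understate repression when the control feed includes some nitrate, such as 0.5 mM, which lets nodules develop while already lowering leghemoglobin transcripts. That does not apply to these pouches, and a clear decline at 1 mM is plausible for so sensitive a gene. Divide normalized Lb2 expression in the KCl group by that in the nitrate group as usual, and report the fold repression with its uncertainty, without further adjustment.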